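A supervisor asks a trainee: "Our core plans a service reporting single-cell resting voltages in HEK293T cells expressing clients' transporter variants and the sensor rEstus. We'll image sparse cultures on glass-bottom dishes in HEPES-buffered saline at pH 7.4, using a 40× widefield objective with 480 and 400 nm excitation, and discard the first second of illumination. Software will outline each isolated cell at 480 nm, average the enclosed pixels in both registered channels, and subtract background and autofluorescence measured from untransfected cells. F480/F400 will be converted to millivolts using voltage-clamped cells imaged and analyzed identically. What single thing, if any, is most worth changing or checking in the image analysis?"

The excitation ratio cancels sensor abundance, discarding the first second reduces the initial photoswitching transient, and sparse plating limits light from neighbours. Registration and background subtraction are already covered. Outlining at 480 nm could favour brighter cells, and hence particular voltages, but should matter mainly near the detection threshold.

Converting the ratio to millivolts further assumes that the averaged fluorescence responds to voltage in the same way in test and calibration cells. Only sensor in the plasma membrane reports that voltage. A filled outline in a widefield image also includes sensor in the endoplasmic reticulum, Golgi and endosomes, which contributes its own ratio. Untransfected cells contain no sensor, so subtracting their signal cannot remove it.

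Identical analysis of clamped cells would absorb this contribution if the internal fraction were constant. However, that fraction varies with expression, and the service introduces a reason for it to vary systematically. A misfolded transporter variant could burden the secretory pathway and retain more rEstus inside the cell. The whole-cell ratio would then move towards that of the internal pool, so two cells at the same potential would be assigned different voltages. A folding defect could thus be reported as altered electrogenic transport, and imaging more cells would only make the error look more convincing. Its size cannot be determined from the protocol, but trafficking defects are common among transporter variants.

The most worthwhile change is to replace the filled outline with a narrow plasma membrane band that excludes bright internal structures, applied identically to both channels and to the calibration cells. Because widefield blur will still admit some internal light, the revised calibration should be checked in clamped cells expressing a poorly trafficked variant. Whole-cell averaging otherwise carries a substantial risk of reporting sensor localization as resting voltage.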